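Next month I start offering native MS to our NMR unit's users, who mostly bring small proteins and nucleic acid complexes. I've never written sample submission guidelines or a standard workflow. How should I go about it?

Start with a one-page submission form and one default workflow, and try both on two or three friendly users before launch.

Ask for their question, exact sequences including tags, expected masses, concentration, full buffer composition and any hazards. Ask explicitly about isotope labelling and D₂O percentage, since both shift the mass. Request about 30 to 50 µL at 20 µM or more, plus each binding partner separately. Have users flag detergent, glycerol, PEG and essential metals, and encourage them to save an aliquot before titrating.

Do the buffer exchange yourself, normally into 150 to 200 mM ammonium acetate in H₂O near pH 7. Two spin desalting columns suit most proteins, while nucleic acids often need repeated ultrafiltration. Exchange even salt-free D₂O samples, because D₂O can suppress proteins and peptides in negative mode, apparently through sodium adduction, while RNA stays visible. If D₂O must stay, use ammonium acetate and roughly 1 µm emitters, and compare with an H₂O aliquot in both polarities.

Begin each session with calibration and a standard such as myoglobin, whose haem retention shows that conditions are gentle. Spray at 5 to 10 µM, components first and then the complex, using saved methods in positive mode for proteins and negative mode for nucleic acids. Add a denatured run whenever a mass is unexpected.

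Report an annotated spectrum with expected and observed masses, noting that weak complexes may dissociate on dilution from NMR concentrations. State your turnaround and price up front, and cap troubleshooting at about an hour per sample before talking to the user.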